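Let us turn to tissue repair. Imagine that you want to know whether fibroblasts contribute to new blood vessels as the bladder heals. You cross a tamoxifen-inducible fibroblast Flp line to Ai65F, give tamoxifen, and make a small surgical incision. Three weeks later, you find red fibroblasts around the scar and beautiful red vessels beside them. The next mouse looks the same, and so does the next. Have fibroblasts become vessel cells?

Your first suspect should be the reporter. Ai65F can light up bladder, gut and tracheal vessels without Flp, mouse after mouse. The evidence is thin, so check it yourself. Give reporter-only mice the same tamoxifen and surgery, then image their bladders, matching reporter copies, staining and exposure. Call the vessels probable background until then, and consider ancestry only for labeling that requires the driver. Remember, too, that a cross can mark one tissue well and miss most target cells elsewhere. Measure what fraction of bladder fibroblasts you labeled before interpreting dark cells.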